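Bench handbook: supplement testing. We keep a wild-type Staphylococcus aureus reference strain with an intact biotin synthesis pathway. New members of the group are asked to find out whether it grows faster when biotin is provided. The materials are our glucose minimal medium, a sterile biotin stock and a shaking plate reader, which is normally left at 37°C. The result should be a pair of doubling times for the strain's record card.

1. Reset the reader to 30°C. Biotin's benefit can vanish at the 37°C optimum, whereas at 30°C it can shorten doubling time by about a third. Findings vary between laboratories, so check by also running 37°C and 45°C when you can.
2. Treat the medium with streptavidin, because a few nanomolar of stray biotin fully supports growth.
3. Wash an overnight rich-medium culture once and dilute it to OD600 0.0001 to limit carryover.
4. Compare no biotin with 4 nM biotin. A workable format is 500 µL per well in a shaken 48-well plate, read every 15 minutes.
5. Include a biotin synthesis mutant if available. Growth only with supplement shows that the medium is clean.
6. Allow about 40 hours, since the slower culture needs its lag plus doubling time × log2(target OD/starting OD).
7. Fit ln(blank-corrected OD) against time during exponential growth. Record ln2/slope with the temperature and medium, because the doubling time depends on both.
8. If the control works but the wild type shows no difference, change temperature before starving the inoculum.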